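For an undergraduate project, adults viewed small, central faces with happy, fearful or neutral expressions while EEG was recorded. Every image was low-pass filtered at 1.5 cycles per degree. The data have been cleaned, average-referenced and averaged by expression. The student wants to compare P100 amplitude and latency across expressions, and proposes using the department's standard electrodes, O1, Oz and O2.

**1. Which stimulus property can change the sign of the early occipital response?**

Fine detail evokes an early occipital negativity that can overlap the P100. This probably explains why small, central high-pass faces sometimes yield negative deflections at O1, Oz and O2, although findings vary between laboratories. Designs containing such faces call for PO7 and PO8 throughout, with polarity checked per condition because a combined average can disguise the reversal.

**2. Does that concern apply to this project?**

No. All the pictures were low-pass filtered, so the fine detail has been removed from every expression. There is no high-pass condition to contribute an opposite polarity, and the standard electrodes are appropriate.

**3. How should the student proceed?**

He should go ahead at O1, Oz and O2, confirming positive peaks during the routine look at each expression's waveform. Using one window that surrounds all the peaks, such as 60 to 140 ms, he should record each participant's highest local maximum before the N170. He can then compare amplitude and latency with expression as a within-participant factor.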